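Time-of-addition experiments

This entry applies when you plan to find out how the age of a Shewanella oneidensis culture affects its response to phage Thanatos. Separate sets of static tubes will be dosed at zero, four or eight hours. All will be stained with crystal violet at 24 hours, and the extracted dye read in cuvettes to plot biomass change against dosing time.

Most people would first divide the whole series by one set of tubes given heat-inactivated stock. That stock may increase biofilm on its own, which would pull the curve downward and could make stimulation resemble suppression. Experience differs between labs, so test our batch within the series.

1. Prepare live, heated and plain-medium tubes for every dosing time, because responses can change with culture age.
2. Heat the inactive portion at 75°C for 60 minutes and confirm that it forms no plaques, since survivors would confuse the comparison.
3. Dilute both stocks identically and add equal volumes to all groups, so that the amount of liquid cannot explain a difference.
4. Subtract stained cell-free tube readings, because background dye distorts ratios.
5. Divide the live and heated means by the matching plain-medium mean. This gives each preparation its own curve.
6. Perform three independent experiments to distinguish a consistent shift from daily variation.
7. Plot both curves. If the heated curve stays near one, either baseline serves. Otherwise, also show live over heated, and judge dosing times from live over plain medium.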